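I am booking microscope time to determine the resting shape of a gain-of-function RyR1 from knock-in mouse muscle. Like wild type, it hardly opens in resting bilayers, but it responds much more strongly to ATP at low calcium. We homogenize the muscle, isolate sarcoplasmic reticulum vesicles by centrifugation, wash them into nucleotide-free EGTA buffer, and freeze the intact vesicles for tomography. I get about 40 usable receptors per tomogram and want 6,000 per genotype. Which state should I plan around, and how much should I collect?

Plan around the closed state for both genotypes, as your resting recordings suggest.

That prediction can fail when a sensitized receptor is solubilized in CHAPS with lipid. The preparation appears to favor opening and can tip the mutant into an open majority while wild type stays closed. Your receptors, however, remain in their own membrane and never meet detergent, so that push is absent. The strong ATP response does not change the forecast, because you wash out nucleotide and chelate calcium before freezing.

Divide the particles required by the yield. That gives 6,000/40 = 150 tomograms per genotype, to which you should add your normal allowance for thick ice and failed tilt series. There is no reason to multiply the booking in pursuit of a rare closed class.

Freeze and process both genotypes in the same way, then run your standard alignment and classification. Inspect the pore if the resolution permits, and compare the resting averages directly, limiting your conclusions to domain movements that the maps can resolve.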